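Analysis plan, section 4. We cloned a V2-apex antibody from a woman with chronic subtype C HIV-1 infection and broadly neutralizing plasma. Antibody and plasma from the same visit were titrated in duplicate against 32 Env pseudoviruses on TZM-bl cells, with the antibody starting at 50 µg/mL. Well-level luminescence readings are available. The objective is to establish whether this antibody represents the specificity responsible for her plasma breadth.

Plateaus will be examined before breadth is scored. An antibody that levels off at 40% inhibition has no IC50 at any dose, so IC50 coverage could wrongly exclude the correct specificity.

We will fit y = T/[1 + (m/c)^h], with concentration c, midpoint m, slope h and a free plateau T. If several curves flatten near or below 50%, the whole panel will be scored at absolute IC20 = m × [20/(T − 20)]^(1/h). Sensitivity will require T above 20 and reproducible, dose-dependent inhibition reaching 20% by 50 µg/mL. If curves approach complete inhibition, IC50 will stand.

Because this cutoff has limited supporting evidence, we will run matched controls. An irrelevant antibody must yield no IC20, and weak neutralizers must remain narrow. Only control scatter will justify raising the threshold.

Overlap with plasma-positive viruses (ID50 above 100) and a strongly negative Spearman correlation between IC20 and ID50, with resistant viruses tied as least potent, will support a match, subject to confirmation with epitope mutants. We will report maximum inhibition and breadth at IC20, IC50 and IC80, noting that an antibody plateauing below 50% cannot itself supply the plasma titer.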